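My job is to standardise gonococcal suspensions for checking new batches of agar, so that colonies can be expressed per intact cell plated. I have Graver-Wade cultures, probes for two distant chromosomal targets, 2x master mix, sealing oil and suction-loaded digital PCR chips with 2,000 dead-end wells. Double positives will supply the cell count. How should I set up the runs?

My signal depends on two things staying in one package until they reach a compartment. Every liquid that touches the package before then is a chance to spill and separate them, while spillage afterwards costs nothing.

Gonococci tolerate their medium, but PCR reagents lyse them. Making up reactions in a tube would tend to shrink my cell count, inflate colonies per cell, and flatter a poor agar. Even with cells added last and a dash to the chip, some exposure would remain.

So the cells go in ahead of the reagents. I'll dilute in fresh Graver-Wade and load 2.5 µL holding roughly 250 colony-forming units, leaving room in the wells. With the cells confined, I'll add 8 µL of PCR mix containing 5 µL of 2x master mix, and close the wells immediately with oil.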